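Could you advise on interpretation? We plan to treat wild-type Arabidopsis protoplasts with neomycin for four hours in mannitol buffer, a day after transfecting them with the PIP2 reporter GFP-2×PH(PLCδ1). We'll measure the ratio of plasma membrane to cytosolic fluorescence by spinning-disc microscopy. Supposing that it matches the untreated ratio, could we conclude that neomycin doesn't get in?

Your readout requires one binder to give way to another on a limited number of sites. Whenever a resource is contested, the weaker contestant can be present in quantity and accomplish little. Something similar occurs when an electrode builds a gel around bacteria: with little of the mediator that drives crosslinking, current flows but hardly any gel forms, probably because the cells use up the oxidized mediator first.

For you, the contested resource is PIP2, and the reporter may hold it too tightly for neomycin to intrude. You would then blame uptake even though the drug was inside.

So an unchanged ratio wouldn't establish exclusion. In yeast, this reporter stays put through five hours of neomycin at a dose that disrupts PIP2 signaling, probably by shielding the lipid. Reducing PIP2 partway makes displacement visible there. I can only suspect the same of protoplasts, so test it. Coexpress a modest PIP2-consuming enzyme (myristoylated PI3K p110α serves in yeast), aiming for intermediate labeling, and use a catalytically dead version as the control. Measure both with and without neomycin in at least three experiments. A greater loss with active enzyme would support entry and reduced PIP2 availability.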